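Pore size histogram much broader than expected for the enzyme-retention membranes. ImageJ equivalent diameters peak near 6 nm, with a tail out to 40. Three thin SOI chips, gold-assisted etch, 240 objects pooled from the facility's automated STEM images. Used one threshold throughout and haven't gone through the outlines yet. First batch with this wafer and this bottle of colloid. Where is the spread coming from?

My best bet is that you have good 6 nm pores plus a second population of merged or elongated openings. Equivalent diameter hides shape: a slit 6 nm wide and 200 nm long reports as a 39 nm circle. The histogram alone can't separate that from bad outlines, so check those before changing the etch.

Rerun Analyze Particles with shape descriptors and Feret diameters, then view the largest 20 to 30 outlines over the raw images. Split the results by chip and check the pixel calibration too. In half an hour you should know which of these you have:

1. Lobed holes or clusters suggest aggregated gold. Check the new bottle by DLS or for a red-shifted UV-Vis shoulder, and image an unetched chip, since clumps also form during deposition. Dilute, avoid salt and rinse before the drop dries.
2. Outlines that don't follow real holes mean segmentation errors. One threshold can join neighbors or pick up oxide undercuts and thin patches. Flatten the background, threshold per image and check against about 30 hand measurements.
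3. Narrow tracks of steady width suggest gold moving sideways, probably because excess peroxide keeps it etching once the oxide blocks the way down. This can happen even in baths that give straight pores in bulk silicon. Try about 20 mM peroxide (water, 49% HF and 30% H2O2 at 160:320:1 by volume), halving it at fixed HF if slits persist. Measure the new wafer's device layer by ellipsometry, use particles comfortably larger than that thickness, and etch only long enough to break through.
4. Large, round, isolated holes suggest a broad colloid distribution or overetching. Size about 100 particles, then change the lot or shorten the etch. If a gold-free etched chip has them too, suspect wafer defects.

A tail confined to one chip points to deposition or imaging. If it is real, on all three and not made of slits, compare a different colloid lot on the same wafer.

Don't remove real openings with a circularity filter, because a few large holes can carry much of the flow. Retention depends mainly on opening width, so report width and length separately, and confirm by assaying the filtrate for your enzyme.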